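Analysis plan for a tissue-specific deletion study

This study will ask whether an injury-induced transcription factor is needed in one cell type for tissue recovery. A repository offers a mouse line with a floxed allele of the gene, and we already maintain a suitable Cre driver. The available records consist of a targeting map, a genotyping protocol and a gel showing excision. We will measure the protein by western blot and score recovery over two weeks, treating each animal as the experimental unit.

The conventional analysis compares floxed homozygotes with and without Cre, which assumes that the insertion is harmless. If it impairs the gene, the controls are deficient too, and the estimated effect shrinks or vanishes despite correct PCR results. Most floxed alleles work, but Atf4 MGI:4360510 is reported, from one colony, to be null without Cre because its cassette disrupts the first splice donor. Our line has no documented comparison with wild types, so these steps will precede cohort breeding.

1. We will ask the repository how Cre-negative homozygotes compare with wild types, request DNA and tissue before importing, and read later users' methods sections.

2. We will sequence across each insertion, align it with the wild-type gene, and inspect splice sites, including those of noncoding exons. We will not assume that cassette removal repairs a damaged junction.

3. We will intercross heterozygotes without Cre, test the homozygote fraction at weaning against 25% with a binomial test, and record survival and known knockout phenotypes.

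4. As the decisive test, we will measure protein in the injured target tissue of homozygous and wild-type littermates, since resting tissue could be blank in both. After background subtraction and loading normalization, retained expression will be R = mean induced homozygote signal / mean induced wild-type signal. Any shortfall will be judged against variation among wild types.

5. We will confirm injury with a marker independent of the gene, measure downstream targets, and examine suspect splicing by RT-PCR. If induced wild types are blank, we will troubleshoot the assay before interpreting R.

If R is near one, phenotypes are normal and Cre removes the protein, we will compare recovery between Cre-positive and Cre-negative littermates. If R is intermediate, the allele is a hypomorph, and every experiment will include wild types. If R is near zero, we will move to another validated allele or tissue-targeted knockdown. The original line would then serve only as a whole-body knockout, bred from heterozygotes and compared with wild-type littermates.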